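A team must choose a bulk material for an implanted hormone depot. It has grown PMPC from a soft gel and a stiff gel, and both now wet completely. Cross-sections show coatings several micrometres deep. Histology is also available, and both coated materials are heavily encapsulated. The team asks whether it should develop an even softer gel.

**What would most people try first?** They would soften the bulk, assuming that wetting vindicates the coating. Yet thick brushes can roughen gels and worsen fibrosis themselves.

**What should come first instead?** Compare coated and bare roughness by profilometry. If it has risen, graft fresh gels using 500 mM monomer and 50 mM sacrificial initiator, giving about ten units. Confirm smoothness and surface phosphorus, expecting little change in wetting.

**How should the bulk then be chosen?** Choose for tissue match and toughness, since smooth brushes can protect soft and stiff gels alike. Evidence is limited, so verify against bare implants.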